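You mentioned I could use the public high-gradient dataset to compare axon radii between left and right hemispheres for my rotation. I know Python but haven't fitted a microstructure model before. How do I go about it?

Start with one subject and one paired tract, such as the corticospinal tract, and fit the direction-averaged signal, which removes the effect of fiber orientation. Download the preprocessed data and note the pulse duration, separation and b-values. Use real-valued images if available, since the magnitude noise floor biases radii downward.

Segment both sides with TractSeg in native space. Using nibabel and NumPy, average each shell over directions, divide by b=0, and average within each tract. Keep shells from one diffusion time with b of at least 6,000 s/mm², where little extra-axonal signal remains.

Fit S = A × exp(−bD) / sqrt(b) with SciPy's curve_fit, where D is perpendicular diffusivity. The radius is then [(48/7) × δ × (Δ − δ/3) × D0 × D]^(1/4), with δ the pulse duration, Δ the separation and D0 about 2 µm²/ms. Work in µm and ms, so b = 6,000 becomes 6. Recover known radii from simulated signals first, then expect roughly 2 to 4 µm in people, because the largest axons dominate. Dmipy is an alternative if you want a multicompartment model using every shell.

Finally, run everyone and compare sides with a paired test, correcting for multiple tracts. Compare left and right SNR as well, and account for gradient nonlinearity, since either can mimic a small asymmetry. Report effective MR radii, because glial processes may also contribute. If you find an asymmetry in a coherent tract, a useful extension is to estimate radii from the spherical variance (the second-order harmonic amplitude) of the same shells. Both methods should agree if the signal is purely axonal, though agreement doesn't prove it.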